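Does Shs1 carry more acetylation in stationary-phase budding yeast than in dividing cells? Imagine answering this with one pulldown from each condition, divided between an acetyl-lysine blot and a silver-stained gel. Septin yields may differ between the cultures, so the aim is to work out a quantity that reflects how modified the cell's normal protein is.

Most people would pull down Shs1-GFP and divide blot intensity, B, by stain intensity, M. Since B scales with protein amount times acetylation per molecule, and M scales with amount, B/M cancels yield. It still describes the fusion, though, and C-terminal GFP or even triple-HA makes Shs1's acetyl-lysine signal much weaker. For the ratio to describe normal Shs1, both numbers must come from untagged protein. Therefore capture Cdc11-GFP, measure B and M at the native Shs1 band, and compare B/M between stationary and dividing cells.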